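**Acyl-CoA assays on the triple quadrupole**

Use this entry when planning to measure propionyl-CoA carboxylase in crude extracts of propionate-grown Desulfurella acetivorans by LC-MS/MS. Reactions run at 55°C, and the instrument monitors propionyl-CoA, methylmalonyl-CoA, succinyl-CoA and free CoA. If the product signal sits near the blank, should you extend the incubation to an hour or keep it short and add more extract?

1. **Keep it short.** Thioesters generally hydrolyze faster with heat, and these channels miss released acid. This extract can yield labeled free methylmalonate from [¹³C]bicarbonate with little visible thioester. The sparse evidence doesn't distinguish hydrolysis from weak activity.
2. **Test recovery before adding protein.** Put 0.1 mM methylmalonyl-CoA into mix lacking propionyl-CoA, with and without extract, at 55°C. Quench cold at 0, 1, 5 and 10 minutes. A known input lets you see loss independently of synthesis.
3. **Compare the series.** Equal decline indicates chemical breakdown. If decline depends on extract, identify the products, since enzymes may carry the compound onward. Resolve methylmalonyl-CoA from succinyl-CoA chromatographically, because their masses match.
4. **Add extract if the spike survives.** Activity or sensitivity is then the issue. Retain LC-MS/MS if product rises linearly with time and protein.
5. **Otherwise, change the analyte.** Follow succinyl-CoA or succinate if the spike mostly ends up there. For hydrolysis or persistently poor sensitivity, first try [¹³C]bicarbonate with GC-MS, although its advantage is unproven. Accept labeled methylmalonate as activity only if it accumulates and requires ATP and propionyl-CoA.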